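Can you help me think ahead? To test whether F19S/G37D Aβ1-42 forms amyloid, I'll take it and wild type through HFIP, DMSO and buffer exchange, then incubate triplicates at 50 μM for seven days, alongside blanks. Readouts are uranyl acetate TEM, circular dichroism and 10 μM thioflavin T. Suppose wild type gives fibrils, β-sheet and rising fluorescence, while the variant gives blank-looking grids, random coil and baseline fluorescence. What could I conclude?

Your assays were built around ordered, wild-type-like aggregates: thioflavin T needs a cross-β binding surface, and TEM needs particles that are large enough and stick to the grid. An extra negative charge could weaken grid adsorption or alter dye binding, but circular dichroism depends on neither. Hidden fibrils would have to evade both of those assays while also being too scarce to affect the spectrum, so substantial amyloid is very unlikely.

The preparation also assumes that the variant survives buffer exchange as well as wild type, since lost peptide would give blank grids and baseline fluorescence. However, a real random-coil spectrum, with a minimum near 198 nm after blank subtraction, shows that peptide is present. Measuring concentration after exchange confirms that both started at 50 μM, and these substitutions should make the peptide more soluble.

Small, disordered oligomers could escape all three readouts. They would not be amyloid, though, so even a sizeable population would leave your answer intact. You would need something like size-exclusion chromatography with light scattering only if you wanted to call the variant monomeric.

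You could conclude that F19S/G37D forms no detectable amyloid and remains largely disordered at 50 μM over seven days in this buffer, under conditions where wild type fibrillizes. That fits the disruption of both the central hydrophobic core and C-terminal packing, although it doesn't establish that the variant could never aggregate under other conditions.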